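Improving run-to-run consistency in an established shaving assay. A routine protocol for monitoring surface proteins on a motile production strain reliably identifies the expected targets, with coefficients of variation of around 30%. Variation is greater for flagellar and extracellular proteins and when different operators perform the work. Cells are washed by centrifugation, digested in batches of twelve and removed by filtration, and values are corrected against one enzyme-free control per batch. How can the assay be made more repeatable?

Start by standardizing cell handling and timing, since spinning and resuspension shear flagella, and live cells keep secreting while they wait. Fix the harvest OD, spin gently (about 3,000 g for five minutes), resuspend with a set number of wide-bore strokes, and stagger samples so each has the same interval from final wash to filtration.

Next, replace the single control with one per culture, because its noise currently enters all twelve results. Intact proteins may also stick to filters more than peptides do, so spin the controls and briefly digest their supernatants before filtering through one low-binding filter type. In flagellated Gram-negatives, soluble exported proteins such as FlgM can appear only with enzyme, so the control may not correct for them. Track these separately from your surface targets.

To locate the remaining variation, have two operators process six aliquots each of one culture, alongside repeat injections of a pooled digest. If uncorrected values are tighter, report the background separately instead of subtracting it.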